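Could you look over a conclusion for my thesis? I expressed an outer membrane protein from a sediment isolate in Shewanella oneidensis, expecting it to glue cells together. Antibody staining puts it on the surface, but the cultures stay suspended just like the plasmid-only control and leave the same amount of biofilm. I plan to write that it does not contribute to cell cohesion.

Settling and biofilm tests never press cells together, so they can overlook a protein that grips only after packing. Hold that conclusion until you have tried forced contact.

Centrifuge equal volumes of both strains at matched density. Without removing liquid or disturbing the pellets, roll the tubes together, starting at 33 rpm. Track OD600 near the top for two hours, on three separate days. Consistently slower clouding than the control suggests stronger cohesion.

Experience across species is scant, so first tune the spin until your control pellet erodes over several readings.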